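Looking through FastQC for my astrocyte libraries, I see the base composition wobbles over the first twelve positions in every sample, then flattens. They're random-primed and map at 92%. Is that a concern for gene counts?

No, that is normal for random-primed libraries. Random primers don't prime with perfectly equal efficiency, so the first dozen or so bases show a reproducible composition bias, which FastQC often flags even in excellent RNA-seq data.

Because the bias is shared across your samples, it largely cancels when you compare the same gene between groups, and 92% mapping shows the reads are aligning well. There's no need to trim those positions unless your kit's instructions call for it, since trimming only hides the pattern without changing which fragments were captured.

Go ahead with counting, making sure the strandedness setting matches your kit.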